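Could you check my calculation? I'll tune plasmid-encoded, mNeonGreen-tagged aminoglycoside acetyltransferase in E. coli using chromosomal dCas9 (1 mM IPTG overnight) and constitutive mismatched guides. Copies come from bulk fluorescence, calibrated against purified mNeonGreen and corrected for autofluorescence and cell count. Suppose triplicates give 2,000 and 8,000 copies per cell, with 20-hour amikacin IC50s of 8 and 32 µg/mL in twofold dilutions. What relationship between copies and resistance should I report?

Calibration against purified mNeonGreen counts only mature, fluorescent molecules, so it may somewhat underestimate total enzyme. However, mNeonGreen matures quickly, and both strains carry the same fusion under the same conditions. Any shortfall should be a similar fraction in each, which would shift the absolute copy numbers slightly while leaving their ratio intact.

Your numbers give a fourfold rise in copies (8,000/2,000) and a fourfold rise in IC50 (32/8). Both strains yield 0.004 µg/mL per copy per cell, or 1 µg/mL for every 250 copies, and the log-log slope is 1. Twofold dilutions are fine enough to resolve that two-step difference, although the slope is approximate, so take the IC50s from fitted curves and give the spread of the triplicates.

I would report: "Amikacin IC50 at 20 hours rose approximately in proportion to acetyltransferase abundance between the two levels tested, from 8 µg/mL at 2,000 copies per cell to 32 µg/mL at 8,000." Over that interval, IC50 in µg/mL ≈ 0.004 × copies per cell is a fair summary.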